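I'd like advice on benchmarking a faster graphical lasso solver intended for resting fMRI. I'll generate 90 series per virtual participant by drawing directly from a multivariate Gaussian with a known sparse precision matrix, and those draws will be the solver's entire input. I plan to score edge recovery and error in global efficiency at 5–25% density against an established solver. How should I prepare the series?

Center and scale them, then fit them directly.

Real scans would need more thought at those densities. In young adults with 90 regions, graphical lasso leaves global metrics correlated with head movement even after 24 motion terms are removed. There, you would regress out the global signal before fitting and report both versions.

Your input consists solely of draws from the model you want to recover. It contains no movement or added nuisance signal, so there is no motion dependence to reduce. The average of your series is made entirely from the modeled variables, and regressing it out would alter the covariance that your answer key describes.

Give both solvers identical draws, penalty grids and comparable convergence tolerances. At each matched density, calculate edge precision and recall against the nonzero off-diagonal entries of the true matrix. Record efficiency error and running time too, and repeat over fresh draws to measure variability.

Describe the result as a test of recovery under a known model, and run it without global signal regression.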